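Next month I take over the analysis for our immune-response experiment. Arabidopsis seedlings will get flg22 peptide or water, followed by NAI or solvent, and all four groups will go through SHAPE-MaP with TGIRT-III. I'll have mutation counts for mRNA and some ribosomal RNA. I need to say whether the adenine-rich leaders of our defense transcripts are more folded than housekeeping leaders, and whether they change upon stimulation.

I should plot treated and control mutation rates for each base before I normalize anything. In this setup adenine responds least, with or without immune stimulation, despite its reputation as a strong SHAPE reporter. Simply averaging each leader could make the defense set look folded because it contains more adenine.

I'll begin with positions that reach 1,000 reads and make the cumulative plots separately for flg22 and water. If adenine moves as much as its neighbors on the plot, I can handle it like any base.

If it moves less, I'll turn to ribosomal nucleotides known to be unpaired and reachable. Should adenines match the other bases there, their weakness in mRNA points to actual pairing or protein cover, which I mustn't scale away. Should they fall short there too, I'll suspect the measurement, without knowing whether to blame the chemistry or the copying.

Only in that case will I try an adjustment. Separate normalization for each base comes first, as long as paired and unpaired adenines remain distinguishable. Failing that, I can try withholding adenine constraints from folding.

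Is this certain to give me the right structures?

No. The pattern rests on limited evidence, its cause is unknown, and nobody has established that it harms models. The adjustments are only worth trying, and I'll discard either unless it brings me closer to a known structure.

For defense versus housekeeping leaders, I'll compare 50-nucleotide windows and then redo the comparison with adenines left out. That repeat matters most, because averaging won't cancel a difference in composition. For the effect of stimulation, I'll calculate log2(flg22 reactivity / water reactivity) at matching positions and smooth over 10 nucleotides.

I'll describe the defense leaders as more folded if the difference holds without adenines. Their quiet adenines will enter the argument only once I've seen unpaired ones respond in these libraries.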